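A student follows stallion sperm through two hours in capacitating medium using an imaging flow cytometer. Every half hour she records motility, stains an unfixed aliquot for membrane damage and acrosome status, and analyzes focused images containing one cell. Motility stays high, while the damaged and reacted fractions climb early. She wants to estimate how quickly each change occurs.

**1. Which sperm are missing from her images?**

Many swimmers are missing, because they join head to head and fail the one-cell criterion. Dead sperm tend to stay separate. This selection can depress membrane integrity by some 20–30 points and raise total acrosome reaction, so her curves may be tracking agglutination.

**2. What should happen at each time point?**

She should mark dead cells first, since separation itself ruptures membranes. One million sperm in 1 mL of Dulbecco's PBS receive 1 µL of fixable red viability dye for 30 minutes, followed by paraformaldehyde to 2%. After washing, they get 10 minutes in 1% Triton X-100, another wash, and 10 minutes in 133 µL of Accumax with FITC-PSA (about 37.5 µg/mL). She adds 200 µL of Accumax and images them. Incubations are dark and at room temperature. Low red signal indicates intact membranes, and low PSA indicates reaction.

**3. What would make the new curves credible?**

Integrity should never trail total motility by more than about four points. A high fraction of accepted images is insufficient, because an entire rejected clump counts as one event.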